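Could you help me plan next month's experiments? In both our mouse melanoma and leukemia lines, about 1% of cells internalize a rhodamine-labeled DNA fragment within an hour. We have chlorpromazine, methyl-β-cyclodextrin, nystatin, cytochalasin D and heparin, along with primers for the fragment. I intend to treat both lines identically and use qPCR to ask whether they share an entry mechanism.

A lysate pools DNA from every cell, and although a drug can block uptake only in your 1%, it can damage membranes throughout the culture. The resulting signal can survive stripping and reach tens of times control. Since the drugs responsible vary by cell type, identical treatment could make different fragility look like different mechanisms.

1. Establish the competent fraction, f, in each line. Strip with protease and use confocal sections to confirm that the rhodamine is inside.

2. Titrate each drug separately in each line, adding compounds so that every pathway has several. Count DNA-positive cells at every dose. A growing percentage, or fluorescence in unrelated channels, points to injury.

3. Quantify leakage, which matters most. Have a spectrally separate impermeant dye present for the whole hour. Its positive fraction above vehicle is d. Rhodamine brightness in leaky cells relative to competent cells estimates k.

4. Select doses using R ≈ r + kd/f, where R is treated over control and r is the real uptake remaining. Keep kd/f well under the decrease of interest. For a 50% decrease with k = 1, aim for d around 0.1% or less. Routine viability counts cannot resolve that.

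5. At those doses, digest with DNase, follow with proteinase K, and measure the fragment against a genomic reference. Where leakage persists, sort intact cells beforehand or replace the drug.

6. Set the qPCR beside your counts. Heparin in particular may reduce labeling without reducing entry.

7. Compare the lines only on routes supported by reproducible decreases with independent inhibitors. Record large rises as probable damage, with the pathway unresolved.

Evidence for this artifact is limited and largely cytological, and the equation, dye and sorting have not been validated. Sorting one inflated sample would show whether its excess follows the leaky cells.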